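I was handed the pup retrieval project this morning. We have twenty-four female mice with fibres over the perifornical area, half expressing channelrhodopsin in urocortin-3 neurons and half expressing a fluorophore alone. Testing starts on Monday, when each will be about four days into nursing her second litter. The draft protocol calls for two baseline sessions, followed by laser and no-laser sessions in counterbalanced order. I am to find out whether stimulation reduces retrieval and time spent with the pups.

My first question is whether the baselines could change what I am measuring. That can happen in pup-naive virgins, where one unstimulated encounter may establish parenting that these neurons no longer override. With such animals I would withhold pups until the first laser session and run ON, OFF, ON against matched controls.

These females, though, are nursing their second litters. Their parenting is long established, and they care for pups all day. There is no first encounter to protect, and a few more minutes of retrieval add almost nothing to their experience. Dropping the baselines would only cost me a useful reference, so I will follow the draft.

1. I will habituate each dam to the room and tether, so that handling does not disrupt her care.
2. I will record both baselines at the same time of day and check that performance is reasonably steady.
3. Within each virus group, I will randomly assign half to receive the laser session first. Counterbalancing keeps pup age and postpartum day from lining up with treatment. Controls will receive the same light.
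4. For each test, I will briefly remove the litter, keep it warm and place a fixed number of pups opposite the nest. Test length will be constant, and I will stop immediately if a pup is bitten.
5. I will score pups retrieved, latency and time in the nest with pups, blind to group. Failures to retrieve will stay in as censored latencies.
6. I will test the group-by-laser interaction, accounting for repeated measures and session order, and then check locomotion, expression and fibre placement.

Whatever I find will describe experienced mothers. If stimulation does little here, I will report that without extending the conclusion to naive females.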